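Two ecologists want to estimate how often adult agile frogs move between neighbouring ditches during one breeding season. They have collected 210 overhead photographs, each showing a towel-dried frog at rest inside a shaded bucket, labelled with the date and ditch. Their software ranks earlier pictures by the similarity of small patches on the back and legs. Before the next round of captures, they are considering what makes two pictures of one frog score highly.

Matching software sees light and dark, whether pigment or shadow produced it. Muscles and uneven skin create dark patches even on a dry frog in shade, so unrelated animals can share features. Meanwhile, changing leg positions make one animal show different markings.

It follows that reliable scores need both fewer shadows and a constant pose. Brief immersion in clean, shallow water supplies the first and also cuts gloss. An assistant supplies the second by gently drawing the ankles rearwards, leaving the knees slightly bent. Photograph every frog's back under both conditions together.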